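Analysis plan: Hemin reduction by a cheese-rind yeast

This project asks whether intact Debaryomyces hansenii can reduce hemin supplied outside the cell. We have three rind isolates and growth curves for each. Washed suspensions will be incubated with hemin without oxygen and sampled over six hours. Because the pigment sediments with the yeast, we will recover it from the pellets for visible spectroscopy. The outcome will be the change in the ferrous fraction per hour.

Pellets will be stripped anaerobically for 1–2 minutes with 10% pyridine in 0.2 M NaOH and centrifuged immediately. Only the separated supernatant will be raised to 20% pyridine. Conventional 40% reagent can generate extra ferrous signal, probably by releasing cellular reductants, and make an inactive isolate look active.

Evidence that 10–20% remains stable in NaOH is limited and may not extend to this species. We will therefore first try 10%, 20% and 40% on matched pellets, adopting the lowest concentration that gives agreeing repeat scans and adequate heme recovery after dithionite.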